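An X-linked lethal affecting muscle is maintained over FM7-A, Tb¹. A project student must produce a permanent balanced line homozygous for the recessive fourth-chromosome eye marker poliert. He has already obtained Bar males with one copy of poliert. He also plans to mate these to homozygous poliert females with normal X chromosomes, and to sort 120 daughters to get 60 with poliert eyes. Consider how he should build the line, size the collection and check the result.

Move the lethal to another balancer before fixing poliert, and size the collection from a pilot cross.

**Question 1. Why change balancers, and how?**

FM7-A is an X;4 translocation. Bar and Tubby mark its large piece, Ts(1), while its essential X tip and rDNA lie on an unmarked fourth, Ts(4). Written in full, the student's males are Ts(1)/Y; Ts(4)/poliert. Homozygosity would remove Ts(4) and kill them. Since males with the lethal also die, the intended stock would have no fathers.

He should cross stock virgins to fluorescent FM7c males, keep non-Tubby lethal/FM7c daughters, and then breed poliert to homozygosity. That last step also eliminates Ts(4), which can otherwise linger unnoticed. Alternatively, he can rescue FM7-A males with the X-tip duplication Dp(1;f)1187.

**Question 2. Will 120 daughters be enough?**

They probably will not, because poliert daughters normally lack Ts(4) and have a single X tip. If t is the proportion of Ts(1) sperm carrying poliert and v is these daughters' relative survival, their frequency is p = tv/(tv + 1 − t). Guessing one half for each gives p = 1/3, so he would need 60/p = 180 daughters.

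The survival figure is only approximate, and t has not been measured. The rDNA might direct Ts(4) away from the Y, lowering the yield much further. He should count a pilot with sons and daughters recorded separately, then divide 60 by the lower confidence limit for p.

**Question 3. How can he check either balancer?**

He should mate balancer females to homozygous poliert males and backcross the balancer daughters to poliert males. About half of the balancer sons will show poliert if the balancer is intact and their mothers are heterozygous, so he should test before fixing the marker. With the translocation, essentially no balancer sons will show it, although some balancer daughters will.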